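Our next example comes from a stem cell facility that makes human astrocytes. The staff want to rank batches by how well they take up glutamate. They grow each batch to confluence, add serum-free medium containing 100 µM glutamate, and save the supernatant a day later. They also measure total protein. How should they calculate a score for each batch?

Score each batch from samples taken during the first hours, starting at zero and thirty minutes. Multiply the early linear fall, corrected against cell-free wells, by volume, then divide by protein. Why so soon? Astrocyte-like glioblastoma monolayers can strip this much glutamate from physiological medium in about three hours, then sit near zero for twenty-one. If these batches do that, strong and weak ones will show equal consumption tomorrow, because each used everything provided. The evidence is mixed across labs and cell types, so always check your own depletion curve.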